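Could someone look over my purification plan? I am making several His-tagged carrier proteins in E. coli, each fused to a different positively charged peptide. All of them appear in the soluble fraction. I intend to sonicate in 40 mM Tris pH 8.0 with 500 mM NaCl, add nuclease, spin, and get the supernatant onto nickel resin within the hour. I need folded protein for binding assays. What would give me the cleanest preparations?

Give the lysate an overnight detergent treatment before spinning. Cationic fusions can be soluble yet pass through nickel resin, possibly because the tag is masked, so nuclease and speed may leave your largest loss untouched.

Lyse in your buffer with EDTA-free protease inhibitors. Add one volume of 2% N-lauroylsarcosine (sarkosyl), made in that buffer, to nine volumes of unclarified lysate. Mix gently for 15–18 hours at room temperature. Centrifuge at 15,000 × g for 45 minutes at 4°C, then filter through 0.45 and 0.22 µm membranes. Load, wash with Tris and salt buffer, and elute with a gradient into that buffer containing 500 mM imidazole and 0.2% sarkosyl. Dialyze into detergent-free buffer.

This can greatly improve capture and purity while preserving folding. The evidence covers few scaffolds and includes no comparison with nuclease, so process half of your first lysate as originally planned. Blot both flow-throughs and washes, and compare yields as eluted protein multiplied by fractional purity. Check for clipping, aggregation and lost activity before starting your assays.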